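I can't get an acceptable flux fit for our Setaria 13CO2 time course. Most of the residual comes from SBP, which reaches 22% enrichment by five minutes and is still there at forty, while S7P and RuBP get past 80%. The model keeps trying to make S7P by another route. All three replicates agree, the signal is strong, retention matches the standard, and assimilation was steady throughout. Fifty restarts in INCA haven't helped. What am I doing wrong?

Your model is probably assuming that all the SBP is metabolically active. An early, flat plateau with well labelled products suggests a small pool turning over rapidly, diluted at extraction by one that barely labels. The model cannot make 80% S7P from 22% SBP, so it finds another route, and restarts won't help.

Check the forty-minute isotopologue distribution after natural abundance correction. A large M+0 peak alongside a heavily labelled cluster, with little between, indicates two pools. Recalculate enrichment without M+0, and it should approach that of S7P. If active SBP is 80 to 90% enriched, about a quarter of the total is active.

In INCA, add a pseudo-reaction that mixes active and unlabelled SBP into a sampled pool, without feeding back into the cycle. Assign your measurements to that pool and fit one mixing fraction across all times, starting near 0.25 active. If you supplied the measured SBP pool size, apply only the active share to the cycle. Inactive pools are routine in leaf flux models, though the fit won't tell you whether yours lies outside the bundle sheath chloroplasts or is otherwise sequestered.

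The other candidate is a coeluting compound contributing to M+0, which matching retention doesn't exclude. Compare two fragment ion ratios for M+0 with the standard in a late sample, or check accurate mass. A mismatch calls for a different transition or a shallower gradient. If the heavy cluster is missing altogether, check that acquisition and integration cover M+0 through M+7.

If the fit remains poor, drop the SBP measurements, keep its reactions, and let S7P and RuBP constrain that part of the network. I'd run this comparison anyway, because similar fluxes and confidence intervals would show that your conclusions don't depend on the correction.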